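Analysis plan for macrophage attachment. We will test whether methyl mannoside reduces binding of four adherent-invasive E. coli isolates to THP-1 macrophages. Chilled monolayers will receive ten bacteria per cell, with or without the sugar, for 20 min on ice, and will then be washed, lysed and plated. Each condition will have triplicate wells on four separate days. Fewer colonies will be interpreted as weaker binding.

Lysate counts can mislead when infected THP-1 cells spend a day or two in gentamicin, because some adherent-invasive E. coli leave alive and go uncounted. Here, lysis directly follows brief contact on ice. Uptake is suppressed, and there is no antibiotic incubation during which internalised bacteria could emerge and be lost. Ordinary lysate counts therefore answer the question.

1. Plate dilutions of each inoculum on each day, so that binding can be expressed against the dose actually added.
2. Wash every well three times with cold PBS, using the same volume and timing. The washes contain unbound bacteria and can be discarded.
3. Inspect the monolayers before lysis. Exclude wells visibly stripped by pipetting, and record these exclusions before any colonies are counted.
4. Lyse with 1% Triton, dilute promptly and plate. Count plates bearing about 30 to 300 colonies, with the treatment labels concealed.
5. Calculate CFU per well as colonies × dilution factor × lysate volume ÷ volume plated. Divide by the CFU added to obtain the bound fraction.
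6. Process wells without macrophages in parallel, and report their counts to show how much each isolate sticks to plastic.
7. Average the triplicates within each day. The day is the independent replicate, because wells prepared together share their cells and inoculum.
8. For each isolate and day, take the logarithm of the bound fraction with sugar divided by that without it. Test the mean log ratio against zero with a two-sided t test, applying Holm's correction across the four isolates.
9. Convert each mean and its 95% confidence interval back to a fold change, and display the daily values beside it.

We will proceed with lysate plating alone, and conclude that the sugar reduces attachment for any isolate whose ratio is below one with an adjusted P value under 0.05.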